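A tetramer is a fluorescent probe that clings to the receptors of particular T cells. In tumours, after vaccination against a self antigen, it can find fewer cells than a test of their cytokine response, probably because impaired cells bind it poorly. In general, a fall in detectability can pass for a scarcity of cells.

The following case calls for similar care.

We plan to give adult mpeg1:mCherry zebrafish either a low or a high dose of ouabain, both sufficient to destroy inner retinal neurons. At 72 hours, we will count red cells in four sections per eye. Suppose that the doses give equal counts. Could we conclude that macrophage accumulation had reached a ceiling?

Here too, cells in a disturbed tissue are counted only if they show enough of one signal, and those below the threshold vanish from the record. The reporter stands where the tetramer did, though no common mechanism is implied. Both counts will run low, and if the heavier lesion leaves more cells unlabelled, a real increase could resemble a plateau.

No ceiling can be inferred. During acute injury, mpeg1:mCherry misses many apparent macrophages, even though it marks essentially all leukocytes in controls. Stain for L-plastin, count positive cells irrespective of the reporter, and express them per 100 µm of retinal length. At each dose, confirm with Mpx that neutrophils are scarce and with H&E that macrophage morphology dominates.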